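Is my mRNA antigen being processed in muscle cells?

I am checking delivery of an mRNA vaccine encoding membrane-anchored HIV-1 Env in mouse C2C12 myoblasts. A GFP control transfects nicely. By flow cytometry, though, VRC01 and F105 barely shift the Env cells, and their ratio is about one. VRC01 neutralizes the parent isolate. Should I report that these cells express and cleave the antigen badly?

You can't conclude that yet. Even when VRC01 neutralizes an isolate, a sheltered CD4 binding site can make its cleaved Env nearly invisible to both your antibodies.

Restain with 2G12 and PGT121 to gauge expression through other epitopes, and add PGT151 for cleavage. Subtract untransfected-cell background throughout, then calculate PGT151/marker and F105/marker using whichever expression antibody binds well. Compare each with cleaved and uncleaved controls in C2C12 cells. If the first is high and the second low, processing is probably fine. Confirm by blotting plasma membrane Env.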